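# Choosing PSMC time intervals when recent spikes matter

In wild koala genomes, PSMC's default time intervals can produce a recent spike in effective population size, confined to one interval and resembling a boom and crash. The usual remedy, splitting the first interval, removes the spike from some genomes, but it also adds one to others that had none. Some spikes survive splitting. Switching every sample to a split pattern can therefore introduce the feature you meant to remove.

Extreme single-interval peaks are a known PSMC artifact, and whether one appears can depend on how the first intervals are grouped. The default pattern, designed for human data, groups the four most recent intervals into one. Why genomes respond differently to splitting it is unknown.

Before interpreting recent history, compare these `-p` patterns, holding the input and other settings constant:

- The unsplit default is `"4+25*2+4+6"`.
- The two-way split is `"2+2+25*2+4+6"`.
- The four-way split is `"1+1+1+1+25*2+4+6"`.

Always include the unsplit pattern, because without it you cannot tell whether splitting introduced a spike.

Overlay all three for each genome whose recent history you will interpret.

- If the curves agree without spikes, keep the default.
- If spikes come and go, choose as described below and leave those peaks uninterpreted.
- If a spike persists, check data quality and leave that period unresolved unless another method supports it.

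Where patterns disagree, a workable approach is to select, for each genome, the curve that minimizes extreme single-interval peaks. Splitting is thus reasonable where it removes a spike without adding another. Choosing this way has not been shown to be more accurate than using one shared pattern, and there is no established cutoff. Look for one interval standing far above its neighbors, and do not select against broad rises spanning several intervals. Report your rule and each genome's pattern, and show the alternative curves. Before claiming that individuals differ in recent history, confirm that the difference also appears under a shared pattern, since the setting alone can produce one.

Spike removal is known beyond koalas, but spike creation is established here only for koalas, with one reference assembly and pipeline, and its frequency is unknown. Whether it occurs in other species, with other interval patterns or in MSMC2 is not established.

If you cannot run the comparison, keep the default pattern and base no biological conclusion on a recent single-interval peak.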